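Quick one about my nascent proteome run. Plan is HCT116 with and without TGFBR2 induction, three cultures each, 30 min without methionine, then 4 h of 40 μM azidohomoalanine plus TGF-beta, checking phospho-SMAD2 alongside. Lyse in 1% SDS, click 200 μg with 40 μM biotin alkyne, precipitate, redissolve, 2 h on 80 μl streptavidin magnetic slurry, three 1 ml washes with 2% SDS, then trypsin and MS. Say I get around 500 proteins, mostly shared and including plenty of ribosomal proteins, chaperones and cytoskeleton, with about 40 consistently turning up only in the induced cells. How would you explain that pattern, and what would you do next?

Your shared list resembles bead background, and beads do adsorb protein, while copper and alkyne can tag some unlabelled protein. But ribosomal proteins, chaperones and cytoskeleton are also what growing HCT116 cells synthesise most. After four hours of labelling and 2% SDS washes, which biotin–streptavidin largely tolerates at room temperature, background is unlikely to dominate.

Methionine withdrawal and azidohomoalanine can cause mild stress and raise chaperones, but both arms get them, so they are a poor explanation for consistent differences. Trypsin also digests streptavidin, whose peptides can crowd out weak signals, so "only in induced" may mean a modest rise across the detection threshold.

I'd read this as a real nascent proteome, with shared housekeeping synthesis and about 40 candidates increased by restored TGFBR2 signalling, provided phospho-SMAD2 rises with induction. Next, rank them by peptide intensity, look for known TGF-beta targets, and confirm the best by qPCR and by Western or targeted MS of the labelled fraction. Include a methionine-only pull-down to flag individual sticky proteins, plus parental cells with inducer and a no-ligand arm to establish receptor and ligand dependence.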